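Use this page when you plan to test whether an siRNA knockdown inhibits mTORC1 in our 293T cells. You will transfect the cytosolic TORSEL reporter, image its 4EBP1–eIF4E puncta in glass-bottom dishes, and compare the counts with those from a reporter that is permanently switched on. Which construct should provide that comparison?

1. Choose the construct with alanine replacing every 4EBP1 serine and threonine, because it forms puncta constitutively. The familiar T37A/T46A/S65A/T70A mutant (4A) still climbs under Torin1 in 293T cells, so it understates the top signal.
2. Give both mutants and wild type vehicle or 50 nM Torin1 for 12 hours, then count puncta at equal fluorescence. Labs obtain conflicting 4A results, so you need your own.
3. Unless 4A equals responsive, drug-treated wild type under both conditions, neither benchmark nor dismiss a knockdown with it. Use the fully mutated reporter as your benchmark.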